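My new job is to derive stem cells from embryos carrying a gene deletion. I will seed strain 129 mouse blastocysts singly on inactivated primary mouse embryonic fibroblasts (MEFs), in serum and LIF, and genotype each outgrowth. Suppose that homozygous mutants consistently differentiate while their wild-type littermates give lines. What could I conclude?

I would be judging embryos by their performance on other living cells, and an unsuitable support can make capable embryos look incapable. Chicken blastoderm in FGF2 with WNT inhibitors is the case I know. It mostly differentiates on MEFs but forms stem-like colonies on the STO line, for reasons unknown.

For that to mislead me, though, my feeder would have to be a poor match for this species and medium. These are 129 mouse blastocysts in serum and LIF, the textbook conditions for deriving embryonic stem cells on MEFs. The chicken ranking gives me no reason to change them.

I could therefore conclude that the deletion impairs establishment of stem cell lines under standard conditions. I'll use our usual MEFs, score the outgrowths before seeing their genotypes, and report lines obtained per embryo seeded for each genotype.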